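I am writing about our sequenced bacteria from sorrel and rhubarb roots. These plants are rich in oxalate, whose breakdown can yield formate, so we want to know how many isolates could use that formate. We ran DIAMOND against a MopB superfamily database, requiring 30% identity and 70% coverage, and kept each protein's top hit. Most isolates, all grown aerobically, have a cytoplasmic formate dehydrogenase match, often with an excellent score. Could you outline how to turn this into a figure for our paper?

Hold the figure until you know which of those proteins can bind the catalytic metal. Aerobic bacteria commonly have complex I, whose NuoG subunit, also called Nqo3, is a close structural relative of NAD-dependent formate dehydrogenase. It has lost the metal ligand, but DIAMOND treats that as one mismatch in a long alignment. An excellent score can therefore belong to NuoG, and having NuoG in the database does not reliably prevent the wrong label.

Start from the contigs. Search them directly and translate each matching gene in full, because your annotation may have mistaken a selenocysteine codon for a stop. Check that your aligner keeps that residue too.

Next comes the decisive step. Put every candidate into an alignment with characterized formate dehydrogenases and NuoG proteins. Include E. coli FdhF, whose structure shows selenocysteine 140 bound to molybdenum, and read that column for each sequence. The conserved iron-sulfur cysteines cannot answer this question. Accept cysteine or selenocysteine, reject well-aligned proteins with neither, and keep an unresolved list for partial or poorly aligned ones.

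Then see whether a phylogeny and the flanking genes agree. A candidate within a nuo operon is likely to be NuoG, whereas one beside other formate dehydrogenase subunits gains support. Finding many isolates with every complex I gene except nuoG is a sign of mislabeling and a reason to widen your references.

For the figure, divide the number of isolates with at least one accepted gene by the number examined. Show a second value that includes unresolved candidates, give the proportion of hits rejected, and reorder any comparison of families. I cannot predict how far your count will fall, so regard today's number as a ceiling on detected carriers.

Describe the remaining isolates as carrying candidate enzymes. Showing that they actually oxidize formate will take an assay.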